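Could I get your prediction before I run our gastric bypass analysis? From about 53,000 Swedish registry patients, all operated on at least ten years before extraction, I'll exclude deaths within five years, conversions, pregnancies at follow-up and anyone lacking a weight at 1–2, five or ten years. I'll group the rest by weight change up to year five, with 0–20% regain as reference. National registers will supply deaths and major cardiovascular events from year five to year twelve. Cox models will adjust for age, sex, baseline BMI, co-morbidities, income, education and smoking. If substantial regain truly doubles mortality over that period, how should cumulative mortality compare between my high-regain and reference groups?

Let's draw the timeline and ask what each step does besides its intended job. Requiring surgery at least ten years ago gives us long follow-up, with some censoring before year twelve. Excluding deaths within five years and grouping by weight change up to then gives us a sound five-year landmark. Excluding pregnancies removes misleading weights, while excluding conversions narrows the population we describe.

Next we drop people with missing weights. Attenders may be healthier, but to distort a doubling badly, attendance would have to depend jointly on regain and prognosis. Ordinary missed visits probably do that only modestly.

The ten-year weight does something much stronger, because we can only weigh someone who is alive. Everyone who died between year five and that visit is excluded, although we count those years as time at risk. The national registers hold their deaths, but we have already removed their rows, and Cox adjustment cannot restore them. Fatal cardiovascular events disappear in the same way.

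So we should see cumulative mortality at zero in both groups from year five to about year ten, separating only over the last two years. The hazard ratio might still be near two, but it would rest on few deaths among ten-year survivors, and both cumulative mortality and the absolute gap would be far too small. We should drop the ten-year weight requirement and define all eligibility, including conversions and pregnancies, using only information available at year five. Then the curves should diverge from year five, with high regain reaching roughly twice the reference mortality.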